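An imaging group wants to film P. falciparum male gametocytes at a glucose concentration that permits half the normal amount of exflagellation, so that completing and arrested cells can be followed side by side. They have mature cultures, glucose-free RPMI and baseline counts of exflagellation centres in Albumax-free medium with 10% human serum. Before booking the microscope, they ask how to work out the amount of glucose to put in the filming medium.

The recipe depends on a dose-response curve, and cells respond to all the glucose present, whatever its source.

Serum contributes its volume fraction s times its glucose concentration S. Each wash leaves a fraction r of the old medium, so n washes reduce the culture's glucose C to C × rⁿ. Therefore:

total glucose ≈ added glucose + sS + Crⁿ

Exflagellation is half-maximal near 100 µM and saturates near 300 µM. Taking S as 5 mM, 10% serum supplies 500 µM. The curve would already be on its plateau, and no addition could give the desired midpoint.

Setting s to zero seems to follow, but counts also appear to depend on an unidentified serum component. Without it, even the maximum wanders between experiments, so half of that maximum is no stable target. We need a small, nonzero s. At 0.1%, serum can sustain full exflagellation while contributing just 5 µM. If r is 0.05, three washes of an 11.1 mM culture leave another 1.4 µM.

This leads to the following procedure.

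1. Titrate serum from 10% through 0.1% to zero, with and without 2 g/L glucose, in at least three independent cultures. Select a level giving consistently full activity with glucose and none without. Expect about 0.1%, but check, since these values rest on one strain.
2. Fix that level and prepare media spanning 0 to 0.1 g/L glucose, or about 555 µM.
3. For both titrations, wash three times at 37°C in matching medium, serum included, keeping washes short and equally timed.
4. Activate with 100 µM xanthurenic acid at room temperature. Count centres at 20 minutes, excluding cells that merely round up.
5. Divide by a same-culture control containing glucose and 10% serum, and fit a four-parameter curve against total glucose. Confirm that background lies well below the rise.
6. Subtract sS + Crⁿ from the fitted midpoint to obtain the glucose to add.

Film with the same serum pool, serum fraction and wash timing, preparing cells freshly because this medium is not established for prolonged culture.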